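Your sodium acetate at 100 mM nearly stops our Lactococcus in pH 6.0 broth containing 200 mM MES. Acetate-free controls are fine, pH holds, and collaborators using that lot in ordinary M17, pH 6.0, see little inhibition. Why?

Most likely your medium leaves the cells less able to tolerate acetate, since the same lot works elsewhere at the same starting pH.

1. The 200 mM MES and its titrant add ionic and osmotic load. A buffer that is harmless alone can strengthen acid inhibition, so acetate-free controls don't clear it. Whether MES does this needs testing, so try 0, 10, 50 and 100 mM, checking pH during early growth, and keep the lowest that holds it.
2. Your broth may lack protective nutrients that M17 supplies. Try 0.5% yeast extract or 1 to 2 mM glycine betaine.
3. Your strain may be more sensitive, so test theirs if it differs.

Compare your broth at each MES level, M17 and M17 plus 200 mM MES, all at pH 6.0, with no addition, 100 mM acetate or 100 mM NaCl. Inhibition by NaCl implicates salt load, while acetate inhibition rising with MES, relative to each medium's own control, implicates the buffer. Meanwhile, use M17.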